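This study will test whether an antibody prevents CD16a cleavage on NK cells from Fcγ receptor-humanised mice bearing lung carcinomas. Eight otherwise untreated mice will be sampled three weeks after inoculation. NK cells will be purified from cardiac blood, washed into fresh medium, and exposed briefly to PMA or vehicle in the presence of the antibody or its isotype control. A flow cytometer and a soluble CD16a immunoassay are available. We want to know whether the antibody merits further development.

We will read preserved surface CD16a, together with reduced soluble CD16a, as inhibition of shedding. Surface staining becomes unreliable for this purpose in cells residing within tumours, where sustained receptor engagement and cytokines may lower CD16a even when cleavage is blocked. Although our donors carry tumours, the assay uses washed blood cells in fresh medium, with no tumour tissue or opsonised targets. Loss during brief PMA stimulation is mainly due to cleavage, so the standard comparison applies.

1. We will confirm beforehand that the anti-human CD16 staining clone does not compete with the test antibody.
2. Each mouse's cells will be divided equally among four conditions: vehicle with isotype, vehicle with antibody, PMA with isotype, and PMA with antibody. Antibodies will be added before stimulation, and volumes and incubation times will be identical.
3. After stimulation, we will chill and pellet the cells, save the supernatants, and stain promptly in the cold.
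4. We will gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells. CD16 will play no part in identifying NK cells.
5. A fluorescence-minus-one control will set positivity. The outcome for each well will be 100 × CD16a⁺ NK cells / all NK cells.
6. We will first verify that PMA lowers this outcome in the isotype wells, since protection cannot be assessed without a loss.
7. We will then compare antibody with isotype under PMA, paired by mouse, and report the mean difference with its 95% confidence interval. The vehicle wells will show whether the antibody itself slightly lowers staining.
8. Soluble CD16a will be compared in the same way, after checking that the antibody does not interfere with the immunoassay.

Acceptance limits will be fixed from a pilot. The antibody will advance if it both preserves surface receptor and reduces release. If it does neither despite a clear PMA response, we will record it as inactive at the tested concentration.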